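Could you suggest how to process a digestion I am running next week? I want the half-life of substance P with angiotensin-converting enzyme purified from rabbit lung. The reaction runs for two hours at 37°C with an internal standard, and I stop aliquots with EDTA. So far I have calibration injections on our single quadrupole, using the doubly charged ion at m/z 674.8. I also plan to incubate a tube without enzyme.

A half-life taken straight from m/z 674.8 could be much too short, because it would count oxidation as cleavage. Substance P contains methionine, and oxidized but uncleaved peptide can approach half the total in two hours. Your enzyme-free tube is not a dependable correction, since oxidation may depend on the enzyme preparation. How often this happens is poorly established, so measure it in the digest itself.

Take time zero before adding enzyme, and run full scans of that aliquot and the last. Look for fragments and for full-length peptide carrying one or two extra oxygens, at m/z 682.8 and 690.8. Record every form you find in every aliquot. Integrate each at its own retention time, expecting the sulfoxide to elute earlier.

Calculate R = (unmodified area + all oxidized areas)/internal standard area. The percentage uncleaved is 100 × R(t)/R(0). Fit a half-life only if this total falls while fragments grow, and report the oxidized fraction separately. If the total drifts as oxidation rises, check the relative responses with a deliberately oxidized standard.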